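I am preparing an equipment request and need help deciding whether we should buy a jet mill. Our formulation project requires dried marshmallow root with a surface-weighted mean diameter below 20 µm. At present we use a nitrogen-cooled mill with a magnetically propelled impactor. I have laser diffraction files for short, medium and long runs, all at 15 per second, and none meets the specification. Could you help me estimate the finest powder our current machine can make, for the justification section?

Your files describe what the machine does at one rate, so they cannot yet justify a purchase. A magnetic impactor can perform better below its top setting, sometimes roughly halving the diameter where longer runs achieve nothing. Extrapolating your time series would miss that possibility entirely.

1. Prepare fresh loads of your working mass at rates of 8, 10, 12 and 15. Use a 5-minute precool and four 3-minute cycles with 1-minute cooling pauses throughout.
2. Divide each size bin's volume fraction by its diameter, add the quotients, and take the reciprocal. This gives D[3,2], the quantity in your specification. Record the 90th-percentile diameter as well.
3. Take the rate with the lowest D[3,2] and test cycles lasting 1 to 5 minutes to locate the plateau.
4. Verify that rate and those beside it with independent batches, since the effect has little replication behind it and your optimum may differ.

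Report the plateau at the best rate as the mill's capability for this load. If it lies reliably below 20 µm, fineness gives you no reason to buy. Otherwise, you have a sound argument for other equipment.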